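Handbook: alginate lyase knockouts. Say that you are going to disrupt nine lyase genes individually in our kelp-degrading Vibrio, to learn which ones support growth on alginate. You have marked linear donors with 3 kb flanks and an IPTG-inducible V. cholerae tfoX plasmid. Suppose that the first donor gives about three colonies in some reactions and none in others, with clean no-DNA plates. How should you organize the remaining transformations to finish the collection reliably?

1. Put the tfoX-qstR plasmid pCS32 into a plasmid-free copy of the isolate before scaling up. QstR can limit weak transformers, and extra reactions would leave that limit in place. Gains can exceed 100-fold, though none is established for our kelp strain.

2. Induce independent cultures of both versions with 100 μM IPTG at 30°C in LB plus 200 mM NaCl, 23.14 mM MgCl2 and 4.2 mM KCl. Matching conditions isolates the plasmid's effect.

3. Supply 300 ng of one donor in 28 g/liter Instant Ocean. Run no-DNA and strong-transformer controls to expose background and procedural failure.

4. Calculate resistant colonies per viable cell to allow for unequal growth, marking zeros as below detection.

5. If both versions remain poor, test a plasmid-cured copy with the quorum reporter PluxCDABE-gfp. Try luxO deletion, with continued tfoX induction, only if GFP/OD600 is low against a quorum-proficient strain and the LuxR-type regulator is intact.

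6. If adding qstR helps substantially, or you cannot compare, make all nine knockouts with pCS32.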